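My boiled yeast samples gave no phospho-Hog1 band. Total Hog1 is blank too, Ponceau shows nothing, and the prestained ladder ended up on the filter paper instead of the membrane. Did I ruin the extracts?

Probably not. A ladder on the filter paper and a blank Ponceau point to a backwards transfer, with either the sandwich or the leads reversed, so this blot says nothing about your extracts.

- Rerun the remaining samples with the gel toward the negative electrode and the membrane toward the positive. In most semi-dry units, the membrane goes underneath.
- If the ladder was on the paper behind the membrane, the proteins passed through instead. Prewet PVDF in methanol, use 20% methanol in the buffer, and try 100 V for an hour in a cooled tank.
- Check Ponceau before blocking, then probe for phospho-Hog1 in 5% BSA/TBST.

If you can, include cells given 0.4 M NaCl for five minutes, which should show a strong band near 50 kDa.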